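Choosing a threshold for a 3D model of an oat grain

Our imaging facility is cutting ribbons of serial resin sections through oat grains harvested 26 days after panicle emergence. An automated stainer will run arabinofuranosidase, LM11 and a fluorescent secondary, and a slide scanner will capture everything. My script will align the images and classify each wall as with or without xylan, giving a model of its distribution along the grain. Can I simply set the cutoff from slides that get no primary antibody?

Change the staining program before you commit the ribbons. A background cutoff cannot distinguish a wall without xylan from one whose xylan LM11 cannot reach. At this age, arabinofuranosidase leaves roughly three or four cell layers under the aleurone close to blank, although they give a strong signal after NaOH. Your script could render them as a smooth, empty shell, all the more persuasive because it recurs in every slice.

I would set up the run like this:

1. Begin with a 30-minute swelling step in 2 M urea, then flush thoroughly with PBS.
2. Add room-temperature NaOH. Test 0.1 M for 30–60 minutes on expendable ribbons, bracket both settings, and keep the lowest dose beyond which labeling stops improving. Sections must stay whole and on the glass.
3. At intervals along the grain, divert neighboring sections to enzyme-only and buffer-only programs. Lichenase is a useful extra, as mixed-linkage glucan can get in the way too.
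4. Rinse to neutral, for instance with three PBS cycles of five minutes.
5. Block in 1% BSA/PBS for 30 minutes.
6. Dispense LM11 in blocker, hold for at least an hour at room temperature, and move the slides to 4 °C overnight. Finish with your washes and secondary.
7. Include two unmasked controls, one digested with xylanase and one given LM11 premixed with wheat arabinoxylan. Both should fall to background.

Turn off automatic exposure and inspect matching regions, particularly the subaleurone. A higher whole-slide mean can conceal an unchanged dark band. If maternal tissues stay dim, or chemistry finds xylan where you see little, suspect incomplete unmasking.

Then threshold the NaOH series, without treating voxel intensity as concentration. The pattern is known only from qualitative imaging, so your diverted sections are an important check, and any other grain age needs its own. Loss of acetyl groups is the probable mechanism, though alkali also opens walls and cuts ferulate esters.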